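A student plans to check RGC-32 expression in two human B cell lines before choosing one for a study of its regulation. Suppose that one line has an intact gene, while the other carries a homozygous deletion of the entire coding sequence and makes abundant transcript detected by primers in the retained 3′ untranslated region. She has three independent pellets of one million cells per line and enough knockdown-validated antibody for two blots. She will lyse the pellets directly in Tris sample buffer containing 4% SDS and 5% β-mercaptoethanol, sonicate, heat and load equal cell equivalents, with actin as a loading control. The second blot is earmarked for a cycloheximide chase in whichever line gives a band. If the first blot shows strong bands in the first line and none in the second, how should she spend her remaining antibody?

A cell with no copy of the coding sequence cannot make RGC-32, however much RNA its locus produces. The primers in the second line detect a retained untranslated region, which can still be transcribed from the surviving promoter. Abundant transcript with no protein is therefore the expected result, and it gives her no reason to investigate translational repression or rapid degradation in that line.

Could the blank lanes instead reflect poor extraction? A million B cells contain roughly 50 to 100 micrograms of protein, which binds about 1.4 times its weight in SDS. Even 50 microlitres of her buffer supplies two milligrams, more than a tenfold excess, and 5% mercaptoethanol is about 0.7 M, far beyond what the disulfides require. Direct lysis also denatures proteases quickly and discards no insoluble fraction. More decisively, no better extraction could recover a protein whose coding sequence is absent.

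RGC-32 is small, around 15 kilodaltons, so it could pass through a membrane that retains actin. Strong signal from the first line on the same blot shows that enough was retained. Three independent pellets, with actin present in each lane, likewise make a lost sample an implausible explanation.

The remaining question is whether the positive signal is really RGC-32. B cells make immunoglobulin that some secondary antibodies recognize, but reduced light and heavy chains run near 25 and at 50 kilodaltons or more, well away from the target. Two different lines are not a perfectly matched comparison, yet the antibody has already been validated by knockdown, and its signal now follows the presence of the gene. With bands at the expected size, she can be quite confident of their identity. Repeating the comparison would use all her remaining antibody to answer something already well settled.

The chase, by contrast, would tell her something new. Three half-lives leave an eighth of the starting protein, so a strong initial band should give her room to follow a decline, although its strength does not predict how fast that decline will be. She should choose the line with the intact gene and spend the second blot on the cycloheximide chase, as planned.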